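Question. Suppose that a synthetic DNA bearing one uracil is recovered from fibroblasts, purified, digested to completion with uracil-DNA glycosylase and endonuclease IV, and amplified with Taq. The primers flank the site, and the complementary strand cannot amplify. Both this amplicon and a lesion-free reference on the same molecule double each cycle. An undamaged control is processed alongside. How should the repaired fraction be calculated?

Model answer. Unequal efficiencies would upset a Ct comparison, but both amplicons double.

Flanking primers do assume that damage prevents copying. Wherever a polymerase can cross the damage, unrepaired molecules inflate the estimate. Intact thymine glycol leaks in this way, and is better detected with a primer ending one nucleotide beyond it. Intact uracil hardly stops Taq at all.

Here, though, digestion severs every strand that still contains uracil, leaving no path between the primer sites. Repaired strands stay whole, so flanking primers and the standard calculation are appropriate.

Subtract the reference Ct from the test Ct for each sample, then subtract the control's corresponding difference to obtain ΔΔCt. The repaired fraction is 2^(−ΔΔCt), so two cycles would mean 25%.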